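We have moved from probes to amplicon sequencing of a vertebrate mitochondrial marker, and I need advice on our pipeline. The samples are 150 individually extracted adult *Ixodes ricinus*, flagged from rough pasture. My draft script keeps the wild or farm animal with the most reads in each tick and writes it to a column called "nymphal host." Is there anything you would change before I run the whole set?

Rename that column "larval or nymphal meal, stage unresolved," and stop keeping only the top hit. Sequencing reads the same gut remnants as probes do. DNA from the larval feed can last into adulthood, may be found roughly as often as the later feed, and can be the only DNA recovered. Read counts cannot date a meal.

1. Amplify each extract in triplicate alongside blanks.
2. Keep two hosts when blanks are clean and misassigned reads are excluded. Investigate three or more.
3. Score each host once per tick, and report its fraction of all host detections.
4. Add questing nymphs from that pasture to estimate larval hosts.
5. Explore nymphal shares as (A − fL)/(1 − f), using the host's adult share A and questing nymph share L, if cohorts and detectability are comparable. Sweep the unknown larval fraction f across values giving no negative shares, and trust only stable conclusions.

Reports of this persistence are few and conflicting, so test your pipeline on adults with known, different meals.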